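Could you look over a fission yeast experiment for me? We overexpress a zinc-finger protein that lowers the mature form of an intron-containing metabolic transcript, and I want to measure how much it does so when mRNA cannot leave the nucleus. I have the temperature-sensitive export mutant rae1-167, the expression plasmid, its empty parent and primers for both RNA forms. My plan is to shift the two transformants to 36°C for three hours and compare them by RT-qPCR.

Add an rrp6 deletion and let the empty-vector signal set your harvest time. The nuclear exosome can degrade mRNA that fails to leave, so your control may lose most of its mature transcript. Even a strong repressor would then seem to do little.

This reasoning comes from limited budding yeast evidence, and results differ between labs. Treat it as something to verify in fission yeast.

1. Build rae1-167 rrp6Δ and make sure it grows adequately at 25°C. Put both plasmids into it, each single mutant and wild type.

2. Grow selectively at 25°C to early log phase, with the regulator expressed. Save a baseline sample and shift half of each culture to 36°C.

3. Pilot the empty-vector strains at 15, 30, 60 and 120 minutes. The fraction of old cytoplasmic message remaining is roughly 2^(−t/h), where t is elapsed time and h is its half-life. Choose the earliest point when that pool has largely gone and enough spliced RNA remains to measure a severalfold fall. Three hours of heat may deplete it even without an export block.

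4. Confirm by in situ hybridisation that the double mutant retains the transcript in its nuclei.

5. Quantify spliced and unspliced RNA separately, within the assay's quantitative range, against a reference you have found to be stable, such as signal recognition particle RNA. Both forms decay, so their ratio alone does not measure splicing.

6. Check that removing Rrp6 raises the target in blocked empty-vector cells and that your protein lowers it again.

7. Calculate 1 − S(construct)/S(empty vector), with S the normalised spliced signal from the same strain, temperature and time. Compare it with baseline, since repression may predate the shift.

If the export mutant alone keeps plenty of target, you can drop the deletion. If the double mutant stays near the detection limit, another nuclease may dominate, and a negative result tells you nothing.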